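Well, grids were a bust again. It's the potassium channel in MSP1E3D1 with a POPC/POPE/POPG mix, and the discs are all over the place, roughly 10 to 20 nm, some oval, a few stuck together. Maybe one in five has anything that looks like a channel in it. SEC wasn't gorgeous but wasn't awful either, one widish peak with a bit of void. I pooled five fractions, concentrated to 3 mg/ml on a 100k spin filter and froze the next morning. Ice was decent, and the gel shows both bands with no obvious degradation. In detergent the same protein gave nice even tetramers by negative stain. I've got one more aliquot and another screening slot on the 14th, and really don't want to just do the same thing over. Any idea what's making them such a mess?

My best bet is excess lipid, giving oversized discs and many empties, since MSP1E3D1 should give about 12 to 13 nm.

1. Titrate empties at 90, 110 and 130 lipids per MSP. Cut the best ratio by about a third for the channel, piloting with a little of your aliquot.
2. Leftover detergent can also fuse discs, so use two Bio-Bead additions, the second overnight.
3. Remove empties using the channel's tag before SEC, then keep only the best one or two fractions.
4. Concentration and storage may cause clumping, so stop near 1 mg/ml and freeze that day.

Before the 14th, negative-stain any leftovers from before and after concentration. If both are messy, blame assembly. If the new pilot still looks poor, freeze the channel in detergent.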